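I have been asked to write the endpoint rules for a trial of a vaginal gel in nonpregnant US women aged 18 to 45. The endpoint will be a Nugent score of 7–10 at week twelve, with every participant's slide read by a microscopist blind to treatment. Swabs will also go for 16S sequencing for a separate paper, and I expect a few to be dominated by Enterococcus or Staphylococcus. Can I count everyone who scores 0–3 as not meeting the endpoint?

The mention of those two genera makes me pause. Communities dominated by either often score 0–3, although adding up the points for a smear without lactobacilli would give at least 4. That would matter if I described the low scorers as Lactobacillus-dominated, since some could have quite different profiles. It would also matter if I replaced missing slides with scores calculated from reads, because I would give intermediate scores to women whose smears would often have scored low.

Am I converting in either direction? The endpoint is the score itself, and every score will come from a slide that someone has read. A woman who scores 2 has not reached 7, whichever organism dominates her sequencing results. Her classification involves no inference about her community, so sorting the profiles into subtypes would change nobody's outcome.

I will write the rule as proposed. Scores of 7–10 meet the endpoint, while scores of 0–3 and 4–6 do not, and I will compare the proportion meeting it between the arms.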